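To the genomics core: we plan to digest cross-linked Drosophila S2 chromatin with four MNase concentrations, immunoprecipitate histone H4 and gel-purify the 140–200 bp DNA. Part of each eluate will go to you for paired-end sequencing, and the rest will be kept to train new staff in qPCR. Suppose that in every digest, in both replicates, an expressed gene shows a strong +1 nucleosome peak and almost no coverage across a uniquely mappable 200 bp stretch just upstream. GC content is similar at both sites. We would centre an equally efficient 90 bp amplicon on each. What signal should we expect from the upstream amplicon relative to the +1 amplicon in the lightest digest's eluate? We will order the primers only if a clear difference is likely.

The material is digested, immunoprecipitated for H4 and then gel-purified, and the eluate is split after those steps. I therefore take the qPCR template to be the same 140–200 bp DNA that goes for sequencing. The question is whether qPCR could see upstream molecules that the sequencing misses.

A light digest leaves dinucleosomes and longer fragments, some of which can span an empty promoter and be pulled down through neighbouring nucleosomes. These could give substantial upstream signal in unfractionated ChIP DNA. Here the gel removes them before the split, and trace carryover should only raise the background.

A fragile upstream nucleosome might survive only the lightest digestion. However, if it yielded H4-associated DNA of this size, it would appear in that digest's reads, and the gap is present at every concentration in both replicates. Smaller protected fragments are excluded from both assays alike.

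Sequencing adds library preparation and alignment, either of which could create a false gap. The stretch is uniquely mappable, so lost alignments are an unlikely explanation. Similar GC content makes severe amplification bias unlikely too, and ligation preferences should not erase nearly every fragment across 200 bp.

The amplicon geometry also favours a difference. A centred 90 bp target leaves 55 bp of the gap on either side, so flanking nucleosomal fragments that intrude slightly cannot carry both primer sites. Any fragment that does carry both would contribute coverage in the middle of the gap. By contrast, most fragments from a well-positioned +1 nucleosome should contain its whole central amplicon. With equal primer efficiencies, the signals should follow those template numbers.

I expect the upstream signal in the lightest digest to be a small fraction of the +1 signal, plausibly a tenth or less, which means a threshold cycle at least three or so cycles later. I would order the primers. The one precaution is a no-template control, because primer dimers could make a scarce upstream target look more abundant than it is. I am very confident of a clear difference in this direction, and less sure of its exact size, which will depend on background.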